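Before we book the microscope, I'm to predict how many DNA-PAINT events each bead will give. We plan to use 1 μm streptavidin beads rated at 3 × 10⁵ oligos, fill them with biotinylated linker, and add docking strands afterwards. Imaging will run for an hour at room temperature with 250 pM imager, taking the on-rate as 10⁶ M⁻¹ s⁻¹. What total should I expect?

Any forecast multiplies a rate per site by a number of sites, and my only candidate for the second is a storage figure. Room for a molecule doesn't guarantee that it is present and reachable, so forecasts built this way risk running high. Congestion on the surface is a possible, unproven reason.

Each usable site should give 0.9 events. Multiplying by the rating promises 270,000 per bead, and I'd blame the optics when they failed to appear.

I couldn't derive the size of the shortfall, but streptavidin beads assembled in this order can come out a thousandfold below nominal, at 10² to 10³ sites. I'll therefore predict roughly 90 to 900 events, noting that the evidence is from a single product. To get our own number, I'll use inclined illumination and an astigmatic lens, since TIRF sees only the bottom. I'll count individual events over each whole bead and invert a simulation run at different site numbers, which allows for both missed and revisited sites. Events divided by 0.9 will be my rough check.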